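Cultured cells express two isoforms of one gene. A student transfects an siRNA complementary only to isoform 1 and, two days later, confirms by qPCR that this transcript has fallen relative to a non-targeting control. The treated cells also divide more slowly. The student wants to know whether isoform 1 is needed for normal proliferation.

Data like these come from living cells that have had days to respond to an siRNA, so the final transcript mixture reflects indirect effects as well as cleavage of the target.

**Question 1. What should the student predict for isoform 2?**

It may be above or below control. Unmatched isoforms often shift reproducibly, in a direction that varies with the siRNA, while usually staying nearer to control than the target does. The sensible prediction is a skewed ratio, although some siRNAs leave the sibling alone. Compensation is an unproven explanation, and indirect seed-mediated effects are possible. Few genes have been examined, so only a pilot can supply direction and size.

**Question 2. Which measurements and calculations are needed?**

Above all, both isoforms must be quantified for every siRNA. Test preferably four siRNAs per isoform, one at a time, and expect unequal knockdown. Include a non-targeting control, another independent control transfection, and an all-isoform pool. Obtain T for isoform 1 and S for isoform 2 as 2^(−ΔΔCt), then report T, S and T/S. Setting S to 1 would understate the skew if it rose and exaggerate selectivity if it fell.

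Perform three independent transfections, accepting shifts that recur beyond control variation. Also assay a shared region, which should be near fT + (1 − f)S when isoform 1 initially makes up fraction f of the transcripts.

**Question 3. When can slow growth be assigned to isoform 1?**

First identify siRNAs for which T is clearly below both 1 and S. These remain useful even when S moves, whereas similar falls in T and S indicate whole-gene knockdown. Then compare growth with T, S and T/S across reagents. The assignment is strongest if growth slows whether isoform 2 rises or falls, and targeting isoform 2 gives a different outcome. Failing that, sibling changes or off-target effects could be responsible. Normal growth with the pool does not exclude an isoform-specific role.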